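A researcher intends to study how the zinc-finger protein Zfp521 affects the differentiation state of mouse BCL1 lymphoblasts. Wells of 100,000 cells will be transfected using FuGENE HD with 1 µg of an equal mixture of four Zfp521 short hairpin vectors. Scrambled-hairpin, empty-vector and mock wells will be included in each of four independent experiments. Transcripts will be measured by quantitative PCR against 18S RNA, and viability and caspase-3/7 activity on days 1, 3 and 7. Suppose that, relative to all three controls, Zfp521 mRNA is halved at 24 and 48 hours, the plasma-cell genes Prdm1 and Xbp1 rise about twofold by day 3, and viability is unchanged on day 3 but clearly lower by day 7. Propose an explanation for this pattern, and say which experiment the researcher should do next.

Let's start with delivery. Reagents like FuGENE HD work best on adherent cells, and lymphoid lines often transfect poorly. If only a few percent took up plasmid, though, we could not readily halve Zfp521 mRNA across the whole well. Taken as given, that result implies delivery to roughly half the cells or more. Lymphocytes can also respond to plasmid DNA, but the scrambled and empty-vector wells share that exposure. Transient knockdown will fade by day 7, yet an early pulse can start a differentiation programme that continues without it.

Could the hairpins also silence the paralogue Zfp423? We would need both a close sequence match and functionally important Zfp423 expression in these cells. It is normally scarce in B cells, and related proteins need not share hairpin-length stretches of nucleotide sequence, so this is unlikely. An alignment and one PCR would check it, while a rescue would cover off-target effects generally.

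Now we look at the order of events. Zfp521 falls first, Prdm1 and Xbp1 rise while viability is intact, and viability drops later. BCL1 cells can differentiate towards antibody secretion, so the likeliest explanation is that Zfp521 maintains the proliferating lymphoblast state, and its loss permits plasmacytic differentiation followed by cell-cycle exit and death. The caspase readings will help separate death from arrest.

Next we should do a rescue, using one effective 3′-UTR hairpin and adding back the Zfp521 coding sequence, against empty vector. We expect Prdm1, Xbp1 and viability to return towards control values, and can measure CD138 and secreted IgM alongside to confirm differentiation.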